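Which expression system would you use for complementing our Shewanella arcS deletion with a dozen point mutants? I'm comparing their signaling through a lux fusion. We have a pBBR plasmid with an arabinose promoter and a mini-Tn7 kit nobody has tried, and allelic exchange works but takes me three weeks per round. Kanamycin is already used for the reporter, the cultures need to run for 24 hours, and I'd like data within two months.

I'd use mini-Tn7, with arcS under its native promoter. It gives a stable single copy downstream of glmS, works in Shewanella, and needs no inducer or extra antibiotic during your 24-hour runs. Multicopy expression of a sensor kinase can mask partial defects and add crosstalk, blurring the differences you want to measure.

- Check that the kit has a marker other than kanamycin, ideally gentamicin, and that your lux fusion doesn't already occupy the Tn7 site.
- In weeks one and two, clone arcS with about 300 to 500 bp of upstream sequence and a small C-terminal tag, plus an untagged version. Start the mutagenesis as soon as that is sequenced.
- In week three, deliver the wild-type constructs and empty transposon by mating, together with the transposase helper. A DAP-requiring donor such as WM3064 makes counterselection easy. Select on about 10 to 15 µg/mL gentamicin without DAP, and confirm insertion by PCR across the glmS junction.
- Check that tagged wild type restores lux output to the parental level. If it does, introduce all twelve mutants in parallel in weeks four and five, keeping two isolates of each.
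- Use the remaining weeks for three biological replicates, including the parent, empty insertion and complemented wild type. Blot for the tag so that unstable protein isn't mistaken for a signaling defect.

Compare luminescence per OD at matched growth stages and keep aeration identical, since both Arc signaling and luciferase respond to oxygen.

If you have no insertions by the end of week four, fall back on pBBR, provided its marker and replicon are compatible with the reporter. Maintain selection, titrate arabinose from about 0.001 to 0.2%, and use the lowest level at which wild type complements. Check that your strain doesn't consume arabinose, as some Shewanella do. Allelic exchange is best kept for confirming the one or two mutants your conclusions rest on.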